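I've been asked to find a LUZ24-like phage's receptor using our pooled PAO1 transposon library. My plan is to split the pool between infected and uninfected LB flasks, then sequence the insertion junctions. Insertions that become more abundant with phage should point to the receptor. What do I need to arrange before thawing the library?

I need sensitive cells to die, or nothing gets enriched. Some LUZ24-like phages barely kill PAO1 in LB, yet clear it in acetate minimal medium and select mutants missing their Psl receptor. That is known for spontaneous mutants, and I'd expect it to affect a pool too. Low Psl in LB might be why, though growth rate or O-antigen shielding might be instead.

Since labs disagree, I'll first track the parent's OD600 in both media, with and without phage. If only minimal medium clears, I'll screen the library there.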